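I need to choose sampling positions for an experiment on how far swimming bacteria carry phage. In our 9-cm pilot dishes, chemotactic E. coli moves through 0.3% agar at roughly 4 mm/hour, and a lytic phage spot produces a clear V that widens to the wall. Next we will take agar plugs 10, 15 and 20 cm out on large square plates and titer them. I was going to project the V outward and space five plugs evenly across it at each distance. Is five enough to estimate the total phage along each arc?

Placement matters more than number here, because the V may no longer exist at your outer distances. Lysis leaves attractant unconsumed, which turns the two flanks toward each other. They can merge into a lagging cusp that carries a narrow infection onward. Evenly spaced plugs could then miss the trail, while one direct hit multiplied by the projected width would inflate your total.

Map the shape first, then sample it.

1. Repeatedly transfer hosts from the leading edge until their speed stops changing. Otherwise faster mutants may distort the front.
2. Inoculate 24-cm plates near a corner, put the phage about 2 cm along the diagonal, and cover with mineral oil to limit evaporation. Stay within 0.2–0.3% agar, since stiffer gels can disrupt migration and transport.
3. Include a tenfold dose series. Depending on the phage, establishing transport may take a few particles or up to about ten thousand.
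4. Record images for about 48 hours, and longer if necessary. At your speed, reaching 20 cm takes about 50 hours plus any initial lag.
5. Subtract each frame from the next to locate the advancing edge separately from lysis behind it.
6. Plot the gap at that edge against distance. Closure on the order of 15 cm out is plausible, but measure it for your pair. Accept a steady state only when the width levels off and the infection advances as fast as the front.
7. On replicate plates, position plugs from each plate's own images. Sample closely across the actual clearing and its margins, and more sparsely on both flanks, at a consistent time after the front passes.
8. Convert titers to phage per unit area, multiply each by the arc length it represents, and sum. This gives phage per unit radial distance.

Keep sampling beyond the point where the flanks meet, because a closed gap can still be carrying phage.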